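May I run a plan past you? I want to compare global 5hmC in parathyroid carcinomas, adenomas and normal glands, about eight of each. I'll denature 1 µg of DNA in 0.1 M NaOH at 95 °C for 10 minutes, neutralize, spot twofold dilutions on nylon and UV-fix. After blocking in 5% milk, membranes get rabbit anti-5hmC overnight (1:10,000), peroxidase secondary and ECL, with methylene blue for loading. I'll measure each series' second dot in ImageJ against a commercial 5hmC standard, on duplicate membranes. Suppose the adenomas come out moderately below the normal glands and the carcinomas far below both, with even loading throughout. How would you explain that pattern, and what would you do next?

Before interpreting the biology, I would consider how faithfully one dot represents each sample. ECL can saturate at the top and lose weak signals at the bottom, so your fold differences could be compressed or exaggerated. However, with equal loading and a common exposure, more 5hmC should still give more signal. Nonlinearity would not create this ordering from equal samples, and saturation would tend to understate the drop from normal. Your existing dilutions let you check that the second dots fall within the standard's responsive range.

Cell composition also matters, since normal parathyroid contains fat and stroma that adenomas largely lack. That could contribute to the modest adenoma difference. It is a poor explanation for carcinomas falling far below adenomas, because both consist mainly of parathyroid tumour cells, and ordinary stromal admixture would tend to conceal a loss.

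I would read the pattern as a real reduction in global 5hmC, moderate in adenomas and marked in carcinomas. The likeliest explanations are reduced TET expression or activity and faster replication diluting the mark, possibly with less 5mC available as substrate. It does not show that adenomas progress to carcinomas. Next, I would stain sections from the same cases for 5hmC and Ki-67, using stromal nuclei as internal positives, to locate the loss and relate it to proliferation. I would then measure TET1, TET2 and TET3 expression, and quantify 5hmC and 5mC by LC-MS/MS in a subset if you want accurate fold changes.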